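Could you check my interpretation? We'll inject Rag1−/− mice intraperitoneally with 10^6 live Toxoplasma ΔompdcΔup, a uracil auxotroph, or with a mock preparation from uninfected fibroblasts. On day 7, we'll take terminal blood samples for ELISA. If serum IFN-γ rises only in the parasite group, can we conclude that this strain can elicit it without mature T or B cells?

Whenever an experiment uses something disabled, I ask whether leftover activity could produce the result, since a small remainder can snowball. Here there may well be some. Your strain needs only about 1 µM uracil to begin dividing, whereas cps1-1 needs about 32 µM. Probably by using host uracil, it expands in Rag1−/− mice without reverting, and kills them in week three. Anyone claiming non-replication would need to compare its threshold with a tolerated strain's and count parasites in the host.

But that growth misleads only if the conclusion depends on its absence, and yours doesn't. You're asking whether IFN-γ can appear at all without mature T or B cells. Those cells are missing however often the parasites divide, and you finish a week before deaths are expected. Run it as written, and if IFN-γ exceeds the mock group's, draw exactly that conclusion.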